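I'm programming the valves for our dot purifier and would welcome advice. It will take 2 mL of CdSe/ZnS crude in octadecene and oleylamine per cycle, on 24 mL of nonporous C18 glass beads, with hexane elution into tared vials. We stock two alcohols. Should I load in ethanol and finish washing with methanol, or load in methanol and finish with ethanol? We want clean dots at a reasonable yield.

Your two programs differ in whether the stronger cleaner arrives before or after the product has been secured. That matters wherever the material being removed is also what holds the product in place. Attack it at the outset and the product has little to hold on to, so the cleaning has to start gently and finish briefly.

In your column, the oil is both contaminant and adhesive. Surrounded by a liquid it cannot mix with, it coats the C18 surface and keeps the dots there. Ethanol mixes with oil and ligands more readily than methanol does. Given first, it leaves the beads with less oil, and although it precipitates the dots, those clumps don't attach by themselves. Your vials would hold less product, and a later methanol wash couldn't bring back what had already left.

Program the second order, so that the oil wets the beads under methanol before any ethanol reaches it. Set the volumes in units of VE, the volume needed to elute 99.5% of an injected dye's signal. After conditioning with methanol, load crude and methanol together at up to 10 mL/min. Follow with roughly 2 VE of methanol, 0.5 VE of ethanol, and then hexane. Make the ethanol time adjustable, and reduce it if dots appear at the outlet during that step.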